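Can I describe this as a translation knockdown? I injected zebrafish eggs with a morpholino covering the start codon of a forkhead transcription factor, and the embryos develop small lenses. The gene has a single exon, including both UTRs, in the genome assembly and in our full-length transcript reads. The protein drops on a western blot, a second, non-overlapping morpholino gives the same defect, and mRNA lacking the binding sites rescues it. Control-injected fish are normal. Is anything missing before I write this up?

Yes, you can describe it that way, and you have the usual supporting controls.

The time to hesitate is when a morpholino's target lies in a transcript that has to be spliced. An oligo spanning an exon–exon junction can make the cell keep the intron, apparently with as little as roughly twelve bases paired in a row, although support for that is limited. An oligo contained in an internal exon can make the cell drop that exon, even when it covers the start codon. Either event could reduce protein on a blot, so those designs call for RT-PCR across the neighbouring exons.

Your gene, however, is one exon from end to end. It has no intron to retain and no internal exon to skip, so there is no splicing of this transcript to assay.

Go ahead and report the doses, the blot with its loading control, and the lens measurements. Present the second morpholino and the rescue alongside them, since they address effects on unrelated genes, which are possible with any morpholino.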